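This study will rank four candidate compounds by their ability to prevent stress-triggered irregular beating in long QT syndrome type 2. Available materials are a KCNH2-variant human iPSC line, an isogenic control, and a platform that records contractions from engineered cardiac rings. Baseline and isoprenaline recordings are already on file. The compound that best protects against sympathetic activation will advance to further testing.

**Rationale.** Ranking will use nerve-evoked irregularity. Sympathetic neurons with KCNH2 variants can be hyperexcitable, whereas bath isoprenaline bypasses them and can make mutant tissue more regular. An agonist screen could therefore lack the very event we aim to prevent.

**Test material.** Each organoid will start as 250,000 iPSCs in 50 µL of 1 mg/mL collagen, maintained in Neurobasal-A plus B27, N2 and ascorbate. Induction on days 0–5 will use SB431542 (10 µM), LDN193189 (100 nM), CHIR99021 (3 µM) and DAPT (10 µM). Further additions will be retinoic acid (100 nM, days 3–10), BMP4 (10 ng/mL, 3–15), FGF2 (10 ng/mL, 10–15), TGFβ1 (5 ng/mL, 10–28) and DAPT (2.5 µM, 15–28). Batches must express PHOX2B, TH and DBH.

On day 40, organoids will be placed between the arms of four-week rings (80:20 cardiomyocytes to fibroblasts) for six weeks in equally mixed neural and cardiac media. Muscle/neuron pairings will be control/control, variant/variant and control/variant.

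**Primary endpoint.** Following baseline recording at the calcium level titrated to half-maximal contraction, tissues will receive 100 nM atropine to block muscarinic effects, then 30 µM nicotine. The endpoint is interbeat-interval standard deviation over the first 30 seconds minus baseline, as later windows may miss the response. Compounds will be ranked by how far pretreatment lowers it against vehicle. Trace review will separate extra beats from smooth acceleration.

**Comparators.** Separate arms will receive 1 µM isoprenaline, 1 µM propranolol pretreatment, or 50 µM mexiletine before nicotine rechallenge. Propranolol resistance will not be taken to exclude a neuronal origin. Mexiletine suppression will establish neither cellular target nor clinical efficacy at this high dose.

**Validity.** Control tissues must demonstrate propranolol-reversible acceleration. We will cast about half again as many tissues as needed and report nonresponders. Neuron-free variant rings will test direct nicotine action, untreated rechallenges will test desensitization, and voltage recordings will verify afterdepolarizations. Because supporting evidence is genetically narrow, ranking will begin only after our line shows nerve-evoked irregularity.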